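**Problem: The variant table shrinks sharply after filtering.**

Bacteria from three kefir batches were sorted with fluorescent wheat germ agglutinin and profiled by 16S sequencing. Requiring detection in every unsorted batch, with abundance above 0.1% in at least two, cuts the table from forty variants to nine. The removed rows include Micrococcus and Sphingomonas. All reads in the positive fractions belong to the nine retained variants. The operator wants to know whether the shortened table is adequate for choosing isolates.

**Diagnosis:** This filter loses promising candidates when organisms undetected before sorting keep appearing in positive fractions. Those can be real binders, whatever their usual habitat, and merit culture tests without a score. Here, none of the removed variants reached a positive fraction. The sort gives no reason to pursue them, and the smaller table is adequate.

**Action:** Keep the filter. For each retained variant in each batch, multiply the proportion of lectin-positive events by its relative abundance in the positive fraction, then divide by its relative abundance before sorting. Rank the batch averages and check that they do not follow starting abundance.

Isolate the leaders, matching each isolate to its sequence variant. Test them by flow cytometry at the sorting concentration and over a dilution series, with unstained controls. Accept binding only if a competing sugar, such as chitotriose, reduces it. Wheat germ agglutinin does not require calcium, so EGTA inhibition is not expected. An isolate that stays dark remains unresolved, because growth conditions can change its glycans.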